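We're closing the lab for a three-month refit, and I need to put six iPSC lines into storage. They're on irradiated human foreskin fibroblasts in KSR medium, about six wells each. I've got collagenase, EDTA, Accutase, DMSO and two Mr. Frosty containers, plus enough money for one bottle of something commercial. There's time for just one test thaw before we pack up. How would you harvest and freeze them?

I'd spend the money on the ROCK inhibitor Y-27632 and freeze small clumps in 90% KSR with 10% DMSO. It should help recovery more than a commercial freezing medium, though if you can borrow some, buy CryoStor CS10 instead.

1. Use actively growing cultures, remove differentiated patches and save spent medium for mycoplasma testing. Add 10 µM Y-27632 an hour before harvest.
2. Treat with 1 mg/ml collagenase IV until the edges curl, usually 10 to 20 minutes. Scrape gently, keeping clumps of roughly 100 to 200 cells.
3. Spin at 200 g for three minutes and resuspend in cold freezing medium, allowing one well per 1 ml vial.
4. Put the vials promptly into the Mr. Frosty containers with fresh isopropanol, leave at minus 80°C overnight, then transfer to nitrogen.
5. Thaw quickly, dilute dropwise, spin and plate each vial into one feeder well, with Y-27632 for 24 hours.

For your test, freeze one well per line and thaw them in a single session while keeping the rest growing. Include a matched well of one line frozen as Accutase single cells. These can give more colonies than clumps on mesenchymal stem cell feeders without added bFGF, but that may not hold on foreskin fibroblasts, so keep your usual medium.

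Expect expanding colonies within a week. If a line recovers poorly, or single cells clearly do better, freeze half its remaining wells as Accutase single cells with Y-27632, and check their karyotype after recovery. If time is too short for that order, freeze everything and test the weakest line.

Divide each line between two tanks that someone will top up during the refit.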